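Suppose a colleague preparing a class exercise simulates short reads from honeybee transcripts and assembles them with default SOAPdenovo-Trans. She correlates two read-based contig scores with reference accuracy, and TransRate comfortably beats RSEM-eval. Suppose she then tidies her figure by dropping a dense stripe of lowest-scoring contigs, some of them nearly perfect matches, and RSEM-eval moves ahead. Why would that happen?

The stripe puts accurate and inaccurate contigs together at the lowest ranks, which can roughly halve one scorer's Spearman correlation while barely touching the other's. Why good contigs land there isn't established. They may lose reads to longer contigs, or be weakly expressed.

Her tidied figure cannot stand alone, because it selects on the scores being judged. She should show both tools' correlations for all contigs and again after removing those bottom-scored by either, stating the cutoffs and counts. The conclusion for her class is that the winner depends on that stripe.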